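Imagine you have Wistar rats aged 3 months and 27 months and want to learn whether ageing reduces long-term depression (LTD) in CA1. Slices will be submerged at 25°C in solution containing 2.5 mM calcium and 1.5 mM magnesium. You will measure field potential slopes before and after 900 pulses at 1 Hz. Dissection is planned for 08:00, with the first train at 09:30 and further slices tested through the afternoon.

**1. What should you expect from the 09:30 train?**

Expect no LTD at either age. This form of depression is absent 1–3 hours after slicing, so a conventional recovery period is too short to reveal it.

**2. Why not simply average everything recorded later?**

The age difference changes during the day. Between 11:00 and 13:00, which is 3–5 hours after dissection, aged slices show about half the adult LTD or less. Between 13:00 and 15:00, both ages show robust LTD and the gap largely closes. Averaging hides the early deficit, while choosing just one window gives only part of the result. Neither can be assumed to reflect the intact brain.

**3. What schedule and analysis should replace the plan?**

Record the actual dissection time as zero and log each train's start. Test fresh slices from both ages in each window, aiming for the same delays, such as 3.5 and 6 hours. Match carefully in the later window too, because Wistar LTD may still be rising. Report one age comparison for 3–5 hours and another for 5–7 hours.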